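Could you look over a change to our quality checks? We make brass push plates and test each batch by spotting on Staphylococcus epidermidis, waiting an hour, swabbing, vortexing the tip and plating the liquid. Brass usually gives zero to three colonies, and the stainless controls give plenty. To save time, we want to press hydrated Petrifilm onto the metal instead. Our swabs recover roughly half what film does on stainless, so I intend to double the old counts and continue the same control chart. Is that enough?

Doubling could leave you short by orders of magnitude. On copper, pressed film can yield 100–1,000 times more colonies than swabbing, even when the two nearly agree on steel. Copper-injured cells probably recover on gel but die during rubbing and vortexing. Your usual batches could suddenly show hundreds of colonies and appear to fail.

Before switching, run an overlap:

1. Inoculate separate, equal areas of brass and stainless for each method, matching the waiting time, medium and incubation.
2. Plate all the swab liquid. Record blanks as below detection, which makes the resulting gap a lower bound.
3. For each metal, calculate G = mean log10(film count) − mean log10(swab count).
4. Subtract G(steel) from G(brass) to estimate the effect specific to your alloy.

Start a separate chart for film, with its own limits. Keep swabbing if you need results resembling standard efficacy tests, which recover cells into liquid.

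The rough range comes from limited laboratory work, so measure the gap for your strain and each product before converting any records.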